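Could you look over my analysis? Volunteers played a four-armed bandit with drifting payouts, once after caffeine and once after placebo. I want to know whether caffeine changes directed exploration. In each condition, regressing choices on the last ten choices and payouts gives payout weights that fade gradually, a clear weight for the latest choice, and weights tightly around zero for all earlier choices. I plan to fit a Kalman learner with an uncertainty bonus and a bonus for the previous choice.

Your model suits these data. A previous-choice bonus falls short when people also repeat older choices regardless of reward. That repetition resembles uncertainty avoidance, so a drug that weakens it can hide a fall in exploration, and you would need a decaying trace of the whole choice history. Your regression, however, shows that repetition stops at the latest choice under both caffeine and placebo, and your bonus already covers that. Fit the model hierarchically as planned, with caffeine shifts on inverse temperature, exploration and repetition, and report the exploration shift with its interval.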